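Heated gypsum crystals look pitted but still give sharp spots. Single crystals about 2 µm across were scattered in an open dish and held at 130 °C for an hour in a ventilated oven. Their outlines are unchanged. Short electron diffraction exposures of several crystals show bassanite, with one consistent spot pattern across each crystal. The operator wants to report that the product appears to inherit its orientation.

Index the patterns and report them as support for inherited orientation. Preserved shape becomes misleading when gypsum is heated as millimetre pieces, whose interiors apparently trap water, dissolve and reprecipitate as random bassanite. These crystals were only about 2 µm across and were heated in the open, so water could leave readily. No grinding or repeat heating is needed.

Pitting is expected when a crystal loses water, and matching spots across each grain show that its lattice is aligned. Stating the exact relationship between the two lattices would also require indexing the parent.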